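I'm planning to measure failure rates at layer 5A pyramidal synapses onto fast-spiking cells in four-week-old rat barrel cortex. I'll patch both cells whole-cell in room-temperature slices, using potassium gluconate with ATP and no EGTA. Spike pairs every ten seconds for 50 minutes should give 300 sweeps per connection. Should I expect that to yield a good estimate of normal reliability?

Your precision comes from keeping an instrument inside a functioning system for a long time. Such exposure can gradually change the quantity being estimated, with no sign of damage. Imagers encounter this when a strongly expressed calcium indicator makes normally quiet dentate neurons more excitable.

Your equivalent exposure is dialysis of the pyramidal cell, which at this synapse happens to reduce failures. Expect them to fall by more than half, so pooling all the sweeps will overstate reliability. Even without EGTA, release probability appears to rise, with EPSPs nearly doubling over 20–30 minutes and paired-pulse ratio falling. The responsible factor is unknown.

Log each break-in and report the first and last ten minutes separately. The early value is probably nearer normal, and initially unreliable pairs will show the change best. Don't infer the source from other synapses, as even the layer 2/3 version is stable. Keep the interneuron for 45 minutes or more and patch a new pyramidal partner, then reverse the roles in other recordings. Only the new pyramidal cell should restart the drift.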